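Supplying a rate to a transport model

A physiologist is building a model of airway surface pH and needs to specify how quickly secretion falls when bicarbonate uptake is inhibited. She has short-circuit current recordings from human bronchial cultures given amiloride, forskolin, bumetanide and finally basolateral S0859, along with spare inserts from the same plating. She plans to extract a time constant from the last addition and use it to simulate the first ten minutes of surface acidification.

Such recordings arise from a clamp that sums all electrogenic transport, so opposing responses share one trace. In human bronchial cultures, S0859 evokes a small, transient rise ahead of a modest decline. The rise survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. Fitting from addition would pass a distorted time constant, and perhaps a false delay, into every simulation. Obtain the parameter as follows.

1. Give matched inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. Record the rise's size and duration, and where the current settles. This control is essential because the evidence is pharmacological and comes from few donors. If drug matches vehicle, fit normally.

2. Find the lowest apical CaCCinh-A01 concentration and preincubation time that remove the rise. Verify that forskolin-stimulated current is preserved, since the blocker can inhibit CFTR. Omit it if either test fails.

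3. Record with amiloride, forskolin, bumetanide and the blocker, if accepted. Add S0859 on a stable plateau, and end with CFTRinh-172 to define zero CFTR current.

4. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final plateau and A the decaying amplitude. Begin after mixing if the rise is suppressed, and otherwise after its measured duration.

5. Alternatively, subtract the baseline-corrected control before fitting, but only if it returns to baseline. In some preparations S0859 lowers current without CFTR, and subtraction would erase real inhibition. Even a permissible subtraction is approximate, because CFTR block alters the chloride driving force.

6. Confirm that τ holds with later starting points and across methods. If an unsuppressed rise covers most of the decline, give the model only plateau inhibition.

This procedure has not been validated for kinetics. Because τ includes drug access, enter it in the model as an apparent response time.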